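Why might an active antibiotic fail against bacteria in tubing implanted under a mouse's skin? Tissue plugs the tube and probably keeps the drug out, so researchers split it lengthwise beforehand. Any test that relies on something soaking inward can understate the response of whatever lies deepest.

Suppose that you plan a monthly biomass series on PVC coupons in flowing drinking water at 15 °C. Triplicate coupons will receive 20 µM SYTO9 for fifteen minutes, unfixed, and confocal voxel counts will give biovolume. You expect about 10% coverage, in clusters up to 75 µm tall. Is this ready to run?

A cluster's core is sheltered like the tube's interior, and the dye has the drug's journey to make. Even such modest films can stain as hollow shells, probably because penetration is poor. Cells can increase four- to tenfold behind a level biovolume curve, with all three replicates agreeing. Since imaging needs intact clusters, add an independent measurement before starting.

1. Halve every coupon and image one piece.
2. Examine XZ and YZ sections of the largest clusters each month, because projections hide dark cores.
3. Sonicate the other piece for about three minutes in filtered, dechlorinated water, then scrape, rinse and pool.
4. Measure cells and intracellular ATP per area.
5. Where clusters are hollow, report biovolume as a minimum and judge growth by counts and ATP.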